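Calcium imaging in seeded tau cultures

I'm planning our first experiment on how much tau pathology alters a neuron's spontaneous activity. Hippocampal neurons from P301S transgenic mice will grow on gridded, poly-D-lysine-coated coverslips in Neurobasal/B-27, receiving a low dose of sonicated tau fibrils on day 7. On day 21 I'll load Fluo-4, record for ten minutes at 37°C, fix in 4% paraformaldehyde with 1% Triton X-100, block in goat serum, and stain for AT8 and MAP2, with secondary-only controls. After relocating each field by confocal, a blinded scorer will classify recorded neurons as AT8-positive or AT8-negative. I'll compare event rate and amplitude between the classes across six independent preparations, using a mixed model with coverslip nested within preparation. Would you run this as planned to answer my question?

Fibrils added on day 7 reach the whole coverslip, so every recorded neuron has been exposed. Over two weeks, recruited tau may form somatic inclusions, accumulate in axons or remain as soluble abnormal species. Fixation with 1% Triton extracts much of the soluble pool. This usefully removes background AT8 staining from unaggregated transgenic tau, so the fixative should stay. However, a neuron whose abnormal tau washed away, or lies in an untraceable axon, will be scored negative despite being affected, although results differ between labs on how much seed-induced staining extraction hides.

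Losses during processing seem less troubling. The grid and MAP2 staining should allow cells to be matched after Fluo-4 washes out, and secondary-only controls address nonspecific secondary binding. Neurons that died before day 21 are absent, which limits the conclusion to survivors without invalidating it.

The larger difficulty is where the calcium events originate. By three weeks, hippocampal cultures are usually densely connected, and much of their spontaneous activity consists of shared bursts. An inclusion-bearing neuron and its negative neighbour can therefore show the same event rate because the same network drives both. If pathology changes that drive, both classes shift together. Amplitude retains some information about the individual cell, but also depends on shared input. The comparison could thus show almost no difference even when tau has substantially altered activity. A mixed model cannot recover that effect, because every coverslip is seeded.

There is a substantial risk of underestimating the effect, and confidence in that concern is fairly high, although its size is unknown. The experiment should run with two changes. First, add vehicle-treated sister coverslips from each preparation, recorded and stained identically, so that both classes can be compared with unseeded neurons. Second, analyse shared bursts separately from events occurring outside them, so that network drive is less likely to conceal differences associated with a neuron's own inclusions.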